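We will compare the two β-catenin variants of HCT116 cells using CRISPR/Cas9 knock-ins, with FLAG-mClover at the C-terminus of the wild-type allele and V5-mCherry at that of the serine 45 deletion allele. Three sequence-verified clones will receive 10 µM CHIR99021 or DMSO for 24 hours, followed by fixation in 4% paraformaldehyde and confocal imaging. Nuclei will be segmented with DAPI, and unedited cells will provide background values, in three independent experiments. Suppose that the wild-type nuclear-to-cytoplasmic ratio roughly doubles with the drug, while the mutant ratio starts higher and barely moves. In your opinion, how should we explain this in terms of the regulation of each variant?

Let's imagine our interpretation proved wrong despite verified clones and clean backgrounds. What could we have missed? Free mCherry cleaved from the fusion could enter nuclei and give a high, drug-insensitive ratio. However, it would have to dominate the red signal, which is unlikely for a stabilised fusion. Red junctional staining and a full-length V5 band would readily confirm this.

Could the tags themselves create the difference? Both are similarly sized, monomeric and attached at the same end. Brightness largely cancels within each nuclear-to-cytoplasmic ratio, so they are unlikely to produce a selective twofold response.

Now we follow the pathway. CK1α phosphorylates serine 45, priming GSK3 to phosphorylate threonine 41 and serines 37 and 33, which leads to β-TrCP recognition and degradation. CHIR99021 blocks GSK3, while the deletion removes the priming site.

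So we should conclude that wild-type β-catenin remains under destruction complex control, even alongside the mutant, and accumulates in nuclei when GSK3 is inhibited. The mutant already largely escapes that control, so it starts more nuclear and gains little. The wild-type response in the same cells shows that the drug worked. Since we measured distribution, some residual GSK3-dependent turnover of the mutant remains possible.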